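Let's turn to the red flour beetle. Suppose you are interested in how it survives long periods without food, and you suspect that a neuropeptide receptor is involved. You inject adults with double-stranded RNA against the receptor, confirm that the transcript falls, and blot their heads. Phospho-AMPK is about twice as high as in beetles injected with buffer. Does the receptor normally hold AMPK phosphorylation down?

You can't say yet, because your injection both induced RNAi and depleted the receptor. Buffer does neither. In Drosophila, a neuronally expressed hairpin with nothing to silence can push head phospho-AMPK up around two- to threefold. That rests on slim evidence and may not apply to injected beetles, so you have to find out with your own animals.

Inject another group with GFP double-stranded RNA of similar length, at the same dose. Add two or three RNAs against genes you don't expect to affect AMPK, and keep the buffer group. House them together, then measure phospho-AMPK, total AMPK and a loading control on the same gels.

Now divide the normalized GFP value by the buffer value. That estimates the nonspecific response. Divide the receptor value by the GFP value, and you have the effect to test and give a confidence interval for. Look for a rise clearly beyond all the control RNAs, then confirm it with a mutant. Would a second receptor fragment do instead? No, because it induces RNAi too.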